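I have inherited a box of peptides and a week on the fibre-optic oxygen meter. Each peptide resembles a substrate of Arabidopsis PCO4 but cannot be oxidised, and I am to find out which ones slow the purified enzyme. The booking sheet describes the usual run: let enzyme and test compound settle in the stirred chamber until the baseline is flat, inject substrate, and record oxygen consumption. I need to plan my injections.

The candidate has to go in the syringe with the substrate, so that PCO4 meets both at once. Waiting for a baseline with the mimic already in the chamber amounts to preincubation, which can raise the rate several-fold and make an inhibitor read as an activator. The likely, though unproven, cause is that binding without turnover leaves the enzyme in a more active shape. Changing the detector won't prevent that, and a vehicle run can't cancel it, because that enzyme never sees a mimic.

I'll do separate runs with the candidate in the chamber for six minutes first, matching final concentrations and the enzyme's waiting time. Each order gets vehicle and unrelated-peptide controls. From the early linear slopes, I'll calculate R = candidate rate / vehicle rate for that order.

A hit needs a co-injection R below one by more than control scatter, followed by a dose-response done the same way. A higher R after preincubation suggests priming, and a lower one suggests slow inhibition. Some enhancement can survive co-injection, so I won't label peptides near one as nonbinders.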